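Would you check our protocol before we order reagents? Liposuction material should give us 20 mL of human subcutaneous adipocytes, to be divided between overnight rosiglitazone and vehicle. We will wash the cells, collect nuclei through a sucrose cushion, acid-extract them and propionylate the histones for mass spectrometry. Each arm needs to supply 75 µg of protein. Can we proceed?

One thing gives me pause: you refine a limited sample before a treatment that is already selective. Doing so tends to shed product without improving it much.

Here acid provides the selectivity, leaving histones dissolved while most other proteins precipitate. Collecting nuclei beforehand can forfeit half or more of your protein, so both arms risk falling short. That loss is unexplained and may vary with the nuclear protocol, but direct extraction should give 80–140 µg per arm, around two-thirds histone.

Cross out the nuclear isolation. Homogenize each drained sample immediately in 0.33 M sulfuric acid with five Dounce strokes, taking 10 mL of acid as a starting point. Draw off the oil after 10 minutes at 250 × g. Retain both remaining fractions and rotate them together for 2 hours at 4°C, then centrifuge at 100,000 × g for an hour and precipitate the supernatant with 25% trichloroacetic acid.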